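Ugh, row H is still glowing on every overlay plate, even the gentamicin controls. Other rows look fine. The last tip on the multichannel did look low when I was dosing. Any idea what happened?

That last channel probably underdosed row H, most likely because its tip wasn't sealing. That would explain why even the gentamicin wells glow.

Seat fresh tips firmly, draw up dyed water at your dosing volume and hold it for 20 seconds. If the levels match and nothing drips, it was probably seating. If that channel is still low, check for a worn O-ring, loose cone or blockage, and use another pipette until it's fixed. To confirm, dose one plate with the pipette turned around, and a faulty channel will move the problem to row A. If H still glows, check whatever dispenses the overlay.

Repeat the row H samples with controls, since their negatives mean nothing yet. Keep the other rows wherever their controls worked.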